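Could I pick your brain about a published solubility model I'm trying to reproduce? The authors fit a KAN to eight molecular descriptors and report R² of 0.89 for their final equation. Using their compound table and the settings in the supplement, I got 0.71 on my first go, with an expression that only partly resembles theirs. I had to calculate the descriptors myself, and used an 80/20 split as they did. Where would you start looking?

I'd start with the descriptors, since that's where you know your work could differ from theirs. Packages disagree on quantities with the same name, especially logP, which usually dominates solubility models, and also on acceptor and rotatable bond counts. Match their software and version, along with their handling of salts, charges and tautomers, and compare against any values or ranges they printed. Check the input scaling too, and that your target is in their units, usually log mol/L.

Next comes the split, because the same 80/20 ratio doesn't give you the same test compounds. Use their assignments if available. Otherwise, run about 20 random splits, then five to ten network seeds on one fixed split. With only a couple of hundred compounds, chance could explain much of your gap. Also check whether their 0.89 refers to the test set, the training set or everything.

The third suspect is the conversion to a formula. Record R² before pruning, after pruning and after symbolic fitting. If it drops along the way, prune less, match their function library and retrain the constants afterwards. In pykan, even their seed may not recover their equation, apparently because conversion can amplify tiny numerical differences. Repeat a few seeds about six times each, saving every equation and scoring it against its network's predictions. If the network repeats but the equations vary, that spread comes from conversion. Authors sometimes choose functions by hand, which a settings table won't capture. A partly different expression is normal, as correlated descriptors allow many near-equivalent formulas.

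The quickest way to separate these is to put your descriptors straight into their published equation, with no training. If it scores near 0.89 across the table, your inputs are probably fine and the gap lies in splitting or fitting. If it scores badly, plot residuals against each descriptor and inspect the ten worst compounds. A systematic trend suggests definitions or scaling, while a few large misses suggest wrong structures.

If the gap survives all that, ask the authors for their descriptor matrix, split indices and code version. Report your mean and spread across splits beside a plain linear regression, which will show how much the KAN really adds.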